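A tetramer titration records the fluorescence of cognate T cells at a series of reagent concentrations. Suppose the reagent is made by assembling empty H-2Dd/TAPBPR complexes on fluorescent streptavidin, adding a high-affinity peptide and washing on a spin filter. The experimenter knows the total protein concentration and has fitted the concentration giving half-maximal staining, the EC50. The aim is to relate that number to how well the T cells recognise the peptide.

Begin with what produces the signal. Each tetramer has up to four MHC arms, and specific binding requires arms that present peptide. Let f be the fraction that have taken up peptide and released TAPBPR. The average tetramer then has 4f finished arms. Stable staining depends on several arms engaging together, so a lower f means fewer ligands and weaker attachment. The EC50 therefore reflects loading as well as recognition.

Next consider what sets f. TAPBPR widens the groove, weakening peptide binding about a hundredfold. Affinity for free H-2Dd consequently does not guarantee rapid displacement. At one hour, f remains below one, and the EC50 can be around 2.5 times its fully loaded value.

Finally, consider the filter. Free TAPBPR, at 45–50 kDa, passes through a 100 kDa membrane, whereas tetramer-bound TAPBPR is retained. Washing thus cannot finish the reaction, but it does make any remaining chaperone a marker of unfinished arms.

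The procedure follows from these facts.

1. To bring f towards one, supply ten moles of peptide per mole of MHC monomer and leave overnight at 4 °C. Extra peptide or warmth is no assured substitute.
2. Attach any biotinylated barcodes, then occupy spare streptavidin sites with tenfold excess biotin for one hour at room temperature.
3. Remove released chaperone by filtering each specificity separately with about 1,000 volumes of PBS.
4. Compare the retentate with a no-peptide control by SDS-PAGE. If TAPBPR is visible, confirm peptide binding, prolong loading and wash again.
5. Combine only cleared preparations, because TAPBPR also catalyses peptide swapping. Keep them at 4 °C for at most three weeks.
6. Measure full curves with refolded and irrelevant-peptide controls, since saturation can conceal a low f.

This argument predicts the direction of the shift. Its size has little evidence behind it across peptides, so compare short and overnight loading for your own.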